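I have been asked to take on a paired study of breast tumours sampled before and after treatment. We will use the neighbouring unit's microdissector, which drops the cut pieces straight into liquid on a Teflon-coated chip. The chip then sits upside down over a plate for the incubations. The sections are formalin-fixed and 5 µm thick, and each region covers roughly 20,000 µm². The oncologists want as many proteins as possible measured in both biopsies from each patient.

Fixed tissue digested in drops hanging from Teflon tends to yield the most proteins with no dodecyl maltoside (DDM), and fewer as the dose rises. Borrowing a detergent recipe from plate work would therefore probably cost me coverage. A small patch of Teflon should adsorb little anyway, and DDM weakens the surface tension holding the drop. Adding it after heating also hurts, so I will omit it throughout.

Changing the microdissector leaves that reasoning intact, although collecting into liquid sets a deadline because an open drop loses about 0.13 µL a minute.

1. I will dispense 15 µL of 25 mM triethylammonium bicarbonate in water per position, rather than the 13 µL used on dry pieces, and finish cutting within 40 minutes.
2. I will turn the chip onto a prechilled 96-well plate, whose enclosed wells become humid enough to curb evaporation.
3. The assembly gets 40 minutes on a 90 °C block, lid off, and five minutes to cool. The drops should stay attached and shrink by only about 1 µL.
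4. Each receives 2.5 µL of trypsin/Lys-C at 10 ng/µL and hangs at 37 °C for an hour.
5. I will stop digestion with 1 µL of 10% formic acid and spin into conditioned C18 tips for one minute at 800 × g.
6. Nothing has been alkylated, so my search will have no fixed cysteine alkylation.

The support for omitting DDM is narrow, and experience elsewhere is mixed. Before touching the paired biopsies, I will try 0%, 0.02% and 0.1% on spare tissue, with at least five matched regions each, plus reagent and empty-membrane blanks. I will search each condition separately and judge it on identifications, coefficients of variation and missed cleavages. Both biopsies from every patient will then get the same preparation.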